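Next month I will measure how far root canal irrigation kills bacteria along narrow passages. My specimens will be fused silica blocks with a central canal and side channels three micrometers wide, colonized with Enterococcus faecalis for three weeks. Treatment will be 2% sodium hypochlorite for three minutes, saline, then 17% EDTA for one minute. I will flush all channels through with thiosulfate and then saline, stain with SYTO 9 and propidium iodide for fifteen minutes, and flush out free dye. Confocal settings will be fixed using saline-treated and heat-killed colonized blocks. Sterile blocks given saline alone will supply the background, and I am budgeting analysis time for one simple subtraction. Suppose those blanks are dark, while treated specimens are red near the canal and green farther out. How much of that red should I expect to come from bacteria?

My blanks receive only saline, while my specimens also meet hypochlorite, EDTA and thiosulfate. If those reagents made the channel walls fluoresce or retain dye, the effect would be strongest near the canal and could resemble killing. So the subtraction depends on whether treatment leaves the walls appreciably different.

In dentin that would be a serious concern, because the irrigants strip mineral and alter collagen. Fused silica has neither, and has very little fluorescence of its own. Its negatively charged surface can adsorb cationic dyes such as propidium, but that surface is present in the dark blanks too. Alkaline hypochlorite increases the charge while it is there, yet three minutes should barely etch the silica, and the saline flush largely reverses the pH effect. EDTA has no mineral to remove. I see little opportunity to create a new, brightly staining surface.

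Could leftover reagents distort the stain? Hypochlorite can bleach dyes, but thiosulfate quenches it, and saline then clears both the thiosulfate and the EDTA. Because the channels are flushed through, I am not relying on diffusion out of blind ends. Free dye is also removed, and propidium is much brighter when bound to nucleic acid, whose only substantial source here is the bacteria.

Some of that nucleic acid will be extracellular DNA in a three-week biofilm, or material released from damaged cells. It is still bacterial, and the saline-treated colonized blocks will show how much red exists before irrigation. It does mean that red intensity is not a direct count of dead cells, particularly since hypochlorite can also destroy DNA and remove cells near the canal. I would describe the boundary as the reach of membrane damage.

I expect nearly all the red above background to come from bacteria and their nucleic acids. I cannot give an exact percentage, but the chemistry and the dark blanks make me fairly confident, and I will keep the saline blanks and the single subtraction.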